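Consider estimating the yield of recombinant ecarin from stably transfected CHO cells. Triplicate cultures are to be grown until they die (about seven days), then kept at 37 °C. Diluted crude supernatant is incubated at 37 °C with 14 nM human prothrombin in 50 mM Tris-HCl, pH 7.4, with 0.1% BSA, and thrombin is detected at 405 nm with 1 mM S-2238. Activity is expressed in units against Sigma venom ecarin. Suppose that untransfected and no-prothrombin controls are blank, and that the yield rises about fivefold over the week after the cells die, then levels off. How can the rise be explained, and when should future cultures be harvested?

Dead cells cannot synthesise more ecarin, so the extra activity must come from existing protein or from a change in how the sample behaves in the assay. Ecarin is a metalloproteinase made with a propeptide that keeps it latent. CHO cells can secrete incompletely processed enzyme, and a week at 37 °C among proteases released by dying cells gives it an opportunity to mature. Lysis may also release some retained enzyme.

The warm incubation also evaporates water, but a fivefold rise would require losing about 80% of the volume, which would be obvious and would not naturally give a plateau. Host proteases might instead cleave S-2238 or activate prothrombin, but the blank no-prothrombin and untransfected controls exclude these, provided they were aged alongside the samples. Dilution reduces the influence of spent medium, while BSA limits adsorption and Tris at pH 7.4 should not strip the catalytic zinc appreciably. Ecarin needs no added calcium or phospholipid.

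The venom standard, substrate and pH could affect the absolute number of units, since recombinant and venom enzymes need not have identical specific activities. However, S-2238 reports the same prothrombin activation products throughout, and every time point uses the same buffer and standard. A calibration error would therefore scale all values alike and could not create the rise or move the plateau. Readings need only remain within the standard curve, so that exhaustion of the 14 nM prothrombin does not impose a ceiling.

The rise is best explained as a real gain in active ecarin, mainly through proteolytic activation of accumulated pro-ecarin, with the plateau marking near-complete conversion. An immunoblot showing the precursor shifting to the mature form would confirm the mechanism. Future cultures should be held at 37 °C for about a week after the cells die and harvested at around day 14, once activity levels off, with yield reported in venom-equivalent units.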